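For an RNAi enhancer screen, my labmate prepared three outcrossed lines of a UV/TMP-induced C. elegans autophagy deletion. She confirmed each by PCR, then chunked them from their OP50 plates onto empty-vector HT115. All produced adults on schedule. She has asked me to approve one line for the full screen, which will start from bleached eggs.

Those chunks carried OP50, and even 1% in the lawn can mask a growth defect that would emerge after bleaching. Background mutations can be almost harmless on OP50 but severe on HT115 without any knockdown, as RB2355's copper-importer mutation is. All three lines could retain such a mutation through linkage.

She should repeat the test with bleached eggs on pure empty-vector HT115 and on OP50, adding wild type and an independent null. Allow at least five days to reach mid-L4, and approve a line that keeps pace with that null.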